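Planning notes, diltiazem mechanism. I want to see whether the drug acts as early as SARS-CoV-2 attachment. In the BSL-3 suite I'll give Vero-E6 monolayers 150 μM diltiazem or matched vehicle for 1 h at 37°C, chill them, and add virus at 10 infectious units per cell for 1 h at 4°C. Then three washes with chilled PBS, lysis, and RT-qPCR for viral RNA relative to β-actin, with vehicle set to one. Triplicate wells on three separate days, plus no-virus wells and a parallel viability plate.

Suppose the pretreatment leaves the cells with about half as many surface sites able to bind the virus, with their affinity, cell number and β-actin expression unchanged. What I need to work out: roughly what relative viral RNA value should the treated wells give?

At 4°C, uptake and replication are largely stopped, so the RNA measured represents attached virus. With the same inoculum, time and affinity, attachment should scale approximately with the number of available sites. Unchanged cell number and β-actin mean that the denominator cancels properly.

Proportionality would fail if the cells captured nearly every particle that reached them, since delivery would then limit binding and half the sites could collect almost as much virus. That requires very efficient capture. Cold attachment to cells with native receptor levels is generally inefficient, and most of the inoculum remains free after an hour. Some local depletion could push the ratio slightly upwards, but is unlikely to hide a halving. Having more sites than virions does not itself break the proportionality, because each particle's chance of attaching still depends on site density.

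The error that would not cancel is additive background from virus left on plastic or in residual wash fluid. It contributes to both groups, pulls their ratio towards one, and is invisible in no-virus wells. If it made up 10% of the vehicle signal, the treated value would be 0.55, and at 20% it would be 0.60. It would have to supply half the signal to give 0.75, which is unlikely with an intact monolayer covering the well floor and three washes. Binding to other cellular attachment factors, such as heparan sulfate, is not an extra background here, because the supposition halves all sites able to bind virus, not ACE2 alone.

The treated wells should therefore give a relative viral RNA value of about 0.5, perhaps nearer 0.6 with modest background. That corresponds to a viral Ct roughly one cycle later than vehicle, with the β-actin Ct unchanged.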